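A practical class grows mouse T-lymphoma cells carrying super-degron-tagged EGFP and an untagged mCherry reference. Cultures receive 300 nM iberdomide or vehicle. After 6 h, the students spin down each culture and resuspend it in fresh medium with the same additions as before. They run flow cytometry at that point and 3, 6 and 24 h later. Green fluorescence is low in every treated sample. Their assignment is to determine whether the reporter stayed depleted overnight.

Compare each treated sample with the vehicle sample taken at the same time.

Question 1. How is that comparison calculated?

Select mCherry-positive cells and obtain geometric means for both channels. Work out (EGFP − background)/mCherry, then divide the treated ratio by the vehicle ratio. Plot the resulting fraction against time. Consistently low fractions indicate sustained depletion at the times sampled.

Question 2. When would 300 nM be a poor choice, and is it one here?

It would be a poor choice if the cells were moved into drug-free medium to restore the reporter. After 0.1–1 μM, an initial return at 3 h fades by 6 h despite another wash, whereas about 10 nM permits lasting recovery to around 70%. Here the replacement medium also contained iberdomide, so exposure continued and no return was intended.

Question 3. What should the class conclude?

The straightforward reading is correct: the reporter remained depleted under continuous treatment. The students should report the fraction remaining at each time. They have no need to repeat the work at a lower concentration.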